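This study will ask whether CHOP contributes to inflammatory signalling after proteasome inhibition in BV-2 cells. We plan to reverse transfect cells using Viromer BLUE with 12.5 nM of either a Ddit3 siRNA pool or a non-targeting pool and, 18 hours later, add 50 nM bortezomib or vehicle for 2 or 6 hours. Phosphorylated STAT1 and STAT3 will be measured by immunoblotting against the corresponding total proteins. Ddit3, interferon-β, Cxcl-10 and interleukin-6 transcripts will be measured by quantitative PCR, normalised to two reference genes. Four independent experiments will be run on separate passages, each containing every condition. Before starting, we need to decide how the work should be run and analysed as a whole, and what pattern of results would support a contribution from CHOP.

Your readouts report interferon and cytokine signalling whatever its source, so the first thing I would consider is the transfection itself. BV-2 cells can sense delivered RNA, which could raise STAT phosphorylation and Cxcl10 without any involvement of CHOP. However, 12.5 nM is a modest dose, and both pools have vehicle controls. To mislead you, activation would have to differ appreciably between pools or leave no room for a drug response, and your design should reveal either.

Transfection might also shift proteasome or immunoproteasome subunit levels. Both arms receive the same reagent and RNA load, though, and bortezomib potently inhibits both β5 and β5i. A large, pool-specific change in drug sensitivity within 18 hours is unlikely. Nor is that interval worryingly short for knockdown, because CHOP is scarce at rest, short-lived and made largely after stress begins. The siRNA mainly needs to intercept new transcript, so judge knockdown in the bortezomib-treated samples, ideally with a CHOP blot of the same lysates.

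I would run the study as planned, processing all conditions from each passage together. Analyse ΔCt values and log phospho-to-total ratios with siRNA, drug and time as factors and experiment as a block. The key comparison is the siRNA-by-drug interaction, with 6 hours as the primary time because CHOP must first accumulate. A contribution is supported if bortezomib induces Ddit3 and inflammatory readouts in control cells, while knockdown reduces those inductions with little change in vehicle baselines. The effect could be selective, such as lower interleukin-6 and phospho-STAT3 with interferon-β, Cxcl10 and phospho-STAT1 preserved. If CHOP makes no substantial contribution in this window, both pools will show similar induction despite good knockdown.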